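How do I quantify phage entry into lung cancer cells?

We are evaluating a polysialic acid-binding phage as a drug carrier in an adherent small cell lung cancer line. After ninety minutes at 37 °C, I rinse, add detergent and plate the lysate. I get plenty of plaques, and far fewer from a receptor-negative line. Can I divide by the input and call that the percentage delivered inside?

Not yet, because binding alone could produce that pattern. Suppose there are a hundred particles outside for each one inside. Even removing 99% of them leaves your answer twice as high as it should be.

I wouldn't rely on low-pH glycine, which can injure cells without releasing everything, or on proteases, which capsids often withstand. Give the phage free receptor to hold instead.

After two medium rinses, apply three successive five-minute changes of medium with 1 mg/mL polysialic acid, sold as colominic acid sodium salt, in the 37 °C incubator. Follow with five PBS rinses. Trypsinize briefly, pellet, wash twice more and lyse. Every time, take matched cells through the same handling without lysis. Your percentage is 100 × (lysed PFU − unlysed PFU) / input PFU, where PFU means plaque-forming units. If the unlysed count isn't much smaller, strip further before believing it.

Support for this comes from just one phage and a neuroblastoma line. Test yours by loading cells at 4 °C, where nothing should enter, and checking that they strip to background.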